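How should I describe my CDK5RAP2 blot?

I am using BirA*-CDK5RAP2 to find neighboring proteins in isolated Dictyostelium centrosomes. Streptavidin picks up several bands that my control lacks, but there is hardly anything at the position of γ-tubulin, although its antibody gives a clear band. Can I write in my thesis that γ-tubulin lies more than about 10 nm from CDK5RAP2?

No. Band strength also reflects how readily a protein accepts biotin, and Dictyostelium γ-tubulin accepts very little, even when it carries the ligase itself.

Move BirA* onto γ-tubulin and repeat the blot beside a ligase-only control. Expect CDK5RAP2 to be bright, the fusion faint, and untagged γ-tubulin essentially blank. The bright neighbor shows that the enzyme works and supports proximity, while the faint bait points to a poor substrate. Report both directions together, since specific labeling in either one counts. These blots are qualitative, so do not convert intensities into nanometers.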